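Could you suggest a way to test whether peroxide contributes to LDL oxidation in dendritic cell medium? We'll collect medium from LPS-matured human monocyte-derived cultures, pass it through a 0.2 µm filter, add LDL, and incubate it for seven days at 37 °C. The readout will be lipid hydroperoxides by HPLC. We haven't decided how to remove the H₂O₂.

A week of scavenging in a dendritic cell project does give me pause, because a living source can react to having its product taken away. Monocytes differentiated with catalase can show more oxidant signal inside even as peroxide falls outside, probably because they step up production. An apparent effect of depletion can then be an effect of excess.

But that takes living cells, and your filter removes them before the incubation begins. Nothing in the tube can adapt, and there is no cell interior hidden from the enzyme.

Use catalase in the ordinary way. Split each batch among active enzyme, inactivated enzyme and buffer alone, and replenish as needed to maintain activity. Less lipid oxidation with only the active enzyme would support a contribution from H₂O₂.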